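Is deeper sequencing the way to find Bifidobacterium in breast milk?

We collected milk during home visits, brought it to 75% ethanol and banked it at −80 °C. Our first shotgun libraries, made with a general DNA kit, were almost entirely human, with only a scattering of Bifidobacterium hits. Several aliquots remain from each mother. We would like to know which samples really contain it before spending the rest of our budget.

Best answer: Extra depth will mostly buy more human sequence, so try host depletion first. You might expect ethanol to leave bacteria so leaky that the nuclease destroys their DNA too, but enough can stay protected for useful enrichment. Support for this is limited to Brucella and the HostZERO kit, and partial losses are possible, so check your own organism.

Spike some fresh milk with a known Bifidobacterium, then preserve it as usual. Process this, unspiked milk and a few banked samples both with and without depletion.

For the depleted portions, spin 4 mL of thawed, mixed sample at 16,000 × g. Remove all the liquid, take up the pellet in 200 µL of PBS, and follow HostZERO. Only after host removal should you bead beat, for 3 minutes at 50 Hz in a precooled mill.

Classify with Kraken2, verify hits with BLAST, and sequence a blank from each kit to expose reagent DNA. Adopt depletion if Bifidobacterium reads per million increase and clearly exceed the negative controls. Save untreated aliquots if staphylococci or resistance genes also interest you, since both can decline.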